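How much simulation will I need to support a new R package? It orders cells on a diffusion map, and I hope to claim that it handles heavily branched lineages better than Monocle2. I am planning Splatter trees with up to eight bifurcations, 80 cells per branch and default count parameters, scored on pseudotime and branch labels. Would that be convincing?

Run the whole comparison on PROSSTT as well, keeping your bifurcation range and 80 cells per branch, and plot both scores at every bifurcation count.

Your current design is likely to flatter your package. Embeddings of Splatter trees often place endpoints and branchpoints close to earlier segments. Monocle2 loses considerable pseudotime accuracy as these false connections increase, and diffusion-map methods do not. With sparse PROSSTT sampling, tools built on Monocle2's DDRTree embedding move ahead on more complex trees, except the very largest. Diffusion maps give the best branch assignments on either simulator, so treat your two claims separately.

Showing Splatter trees beyond four bifurcations apart from the rest is a useful partial precaution. Avoid simply deleting tangled trees, because it is unsettled whether their branches diverge too little or are blended by noise or embedding. If you win only on those trees, compare their noise-free gaps between non-adjacent branches, scaled by branch length, with matched trees built to diverge. Count that win if the branches are well separated, and otherwise label it specific to those simulations. Build your headline claim on whatever advantage appears in both simulators.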